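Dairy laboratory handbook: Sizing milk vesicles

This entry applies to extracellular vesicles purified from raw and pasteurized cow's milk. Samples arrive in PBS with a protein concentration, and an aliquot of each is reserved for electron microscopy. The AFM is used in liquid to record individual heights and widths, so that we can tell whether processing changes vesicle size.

1. Coat fresh mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then add vesicles. Give each 30 minutes and a PBS rinse. This tends to retain more vesicles and keep them taller.
2. Avoid EDC/NHS on carboxyl/methyl-coated gold. Although it sounds gentler, it can halve apparent diameters, possibly through rupture or selective capture.
3. Calculate size as (D²H)^(1/3) from tip-corrected diameter D and height H. This corrects flattening but cannot recover lost material.
4. Compare with electron microscopy, because the supporting evidence is thin and concerns exosomes. If large vesicles are missing, change surfaces.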